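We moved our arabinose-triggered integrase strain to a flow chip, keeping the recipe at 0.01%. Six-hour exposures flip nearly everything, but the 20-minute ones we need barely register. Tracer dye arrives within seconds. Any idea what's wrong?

The likeliest problem is that 0.01% arabinose is too little for a short pulse. With native transport, cells must make arabinose importers before they induce fully, and at low doses that feedback starts after a long, variable delay. Six hours hides the lag, while 20 minutes catches only the earliest cells. Try 0.2%, and up to 1% if needed.

Next, check the medium for glucose, which represses PBAD, and if it's there, pregrow and run the cells in glycerol instead. The other possibility is that even full induction makes too little integrase in 20 minutes. The dye makes slow delivery unlikely, provided you saw it reach the cell chambers.

The quickest test is in tubes. Compare 0.01%, 0.2% and 1% for 10, 20 and 60 minutes, wash into medium with 0.2% glucose to stop induction, and include an uninduced control. Score two to three hours later, on the chip too, since flipping and reporter maturation continue after the pulse. Rescue by dose points to uptake, while rescue only by time points to integrase accumulation. If tubes work and the chip doesn't, check growth and temperature on the chip.

If you must detect 0.01%, express the AraE importer constitutively. If integrase is limiting, strengthen its ribosome binding site or remove any degradation tag, then recheck background flipping.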